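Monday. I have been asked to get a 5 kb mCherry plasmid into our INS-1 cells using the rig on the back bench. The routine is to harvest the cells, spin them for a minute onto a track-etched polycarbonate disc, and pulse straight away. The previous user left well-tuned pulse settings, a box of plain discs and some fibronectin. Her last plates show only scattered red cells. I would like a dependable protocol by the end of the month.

A red cell appears when the field acts through a pore beneath it and plasmid passes inside. That probably needs a tight seal, and my cells have only minutes to form one. I cannot count on the centrifuge to do it for them. With this timing, plain and PVP-coated polycarbonate deliver very little to INS-1 cells.

The fibronectin is tempting, but its successes involve hours of culture. It seems not to rescue immediate pulsing, although the evidence there is slim.

So I will change the surface first. I will have discs with 200 nm pores coated with about 12 nm of alumina by atomic layer deposition at 90 °C. That leaves 176 nm openings, though the benefit appears to come from early adhesion and not from narrowing.

Then I will run plain, fibronectin and alumina discs with identical pulses and delay, reading labelled plasmid immediately. I expect far more uptake on alumina. If uptake is poor, I will look for clumping before touching the voltage. I will also reseed known numbers and count at 48 hours, because good delivery can cost cells.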